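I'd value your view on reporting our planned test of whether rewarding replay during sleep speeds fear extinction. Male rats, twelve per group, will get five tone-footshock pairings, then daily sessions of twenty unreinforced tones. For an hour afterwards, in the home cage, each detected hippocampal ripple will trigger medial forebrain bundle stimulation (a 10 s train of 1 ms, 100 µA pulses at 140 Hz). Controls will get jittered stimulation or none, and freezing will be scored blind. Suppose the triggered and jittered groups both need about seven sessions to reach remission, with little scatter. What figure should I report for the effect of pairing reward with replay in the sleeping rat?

Let's imagine we report that pairing reward with replay does nothing, and later prove wrong. Blind scoring and the jittered control looked fine, so we work back to what neither checks: whether the two groups received different pairings at all.

We draw a ripple, roughly 50 to 100 ms long, and beside it our train, which lasts 10 s and contains 1,400 pulses. In non-REM sleep, ripples come roughly every one to three seconds. If they continue, each train spans several, whether triggered or jittered, and stimulation becomes almost continuous. Only the onset is tied to a ripple, while about 99% of the train falls after that event has ended. A jitter of a second or so would barely change the exposure.

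Next we ask whether the rat stays asleep. Brief medial forebrain bundle trains can be delivered during sleep, but ten seconds at a rewarding intensity is very likely to cause arousal and movement, which suppress ripples. Both groups would then have repeatedly broken sleep, with later triggers coming from quiet waking or artefact. To spoil our reading this must affect most trains, and here it probably would. Matching the disturbance between groups does not restore the sleeping replay we meant to reward, and the unstimulated group cannot separate reward from sleep loss.

So we have no valid figure for pairing reward with replay during sleep. We can report a difference of about zero sessions, with its confidence interval, between two schedules of long-train stimulation, but tight scatter does not make that evidence against pairing. Before running the study, we should shorten trains to about 100 ms, confirm that they remain rewarding, and gate them on non-REM sleep using EEG and EMG. We should then verify that sleep is preserved and that count-matched jittered trains mostly miss ripples.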